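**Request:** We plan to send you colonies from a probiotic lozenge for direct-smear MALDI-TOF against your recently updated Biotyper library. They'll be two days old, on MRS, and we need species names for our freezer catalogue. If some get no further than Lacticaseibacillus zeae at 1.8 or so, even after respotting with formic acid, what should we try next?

**Reply:** At that point you'd have a middling best match within a group of very similar species. Such a match can favour the wrong relative, probably in part because the strain itself isn't among the references. More spots can't supply a missing reference, and your stocks could end up frozen under a neighbour's name.

On the stock 3.1.66 library, directly spotted probiotic isolates called L. zeae at 1.7–2.0 are most likely L. rhamnosus, despite its many entries. Our update may behave differently, so that is only a lead, but it's the one I'd follow first.

Use an L. rhamnosus PCR known not to amplify L. zeae or L. casei. Include L. rhamnosus as the positive control, with those two and L. paracasei as negatives. Confirm positives independently before cataloguing. If amplifiable DNA is negative, try L. casei and L. paracasei assays, then housekeeping gene sequencing.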